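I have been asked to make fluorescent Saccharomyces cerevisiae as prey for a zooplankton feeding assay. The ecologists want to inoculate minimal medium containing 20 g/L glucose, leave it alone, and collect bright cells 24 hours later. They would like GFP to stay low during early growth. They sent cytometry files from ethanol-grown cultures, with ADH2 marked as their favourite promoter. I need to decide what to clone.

Their cells will have just exhausted glucose, and brightness on ethanol alone does not predict that state. ADH2 could be dimmer by well over tenfold. I will start with HXT7, which climbs as glucose falls and peaks at about one day. For a two-day collection I would start with SSA1. These timings rest on limited data, so I will follow all three reporters in the ecologists' medium beside GFP-free cells, sampling early, every four hours around glucose exhaustion, and at collection. I want whichever starts dim and is brightest at 24 hours.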